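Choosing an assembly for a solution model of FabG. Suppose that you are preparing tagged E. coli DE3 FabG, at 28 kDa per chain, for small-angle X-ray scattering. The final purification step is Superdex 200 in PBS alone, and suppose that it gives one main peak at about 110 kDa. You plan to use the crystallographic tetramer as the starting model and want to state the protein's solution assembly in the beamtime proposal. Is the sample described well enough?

Writing "tetramer" now would miss the main species and understate its mass by about a third. Without reductant, DE3 FabG is mostly hexamer, 168 kDa for this construct, yet elutes like the 112 kDa tetramer. The hexamer depends on an intersubunit disulfide requiring Cys167. Its late elution might reflect a tetramer-like hydrodynamic radius, but that is unproven, and the peak could hide a mixture.

Work through the following before choosing a model.

1. Look for cysteines in the sequence you actually express. A K12 database entry will show arginine at position 167.
2. Load 10 µg per lane on SDS-PAGE, with β-mercaptoethanol in one sample and none in the other. If a slower band is lost on reduction, do the remaining measurements with and without DTT, or include the Arg167 variant. Either change replaces the hexamer with dimers and tetramers in a concentration-dependent equilibrium.
3. Determine individual masses by native mass spectrometry from 0.15 to 40 µM and by mass photometry around 100 nM. This is the deciding step. Divide by 28 kDa to count chains. Photometry will not see the monomer, which is below its limit of about 40 kDa, and multi-angle light scattering would only average co-eluting species.
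4. Measure at one minute, at 30 minutes and the morning after dilution to catch shifting assemblies. The unreduced hexamer survives overnight, but persistence by itself does not identify a disulfide.
5. At the beamline, fit the full curve as a mixture that includes hexamers. Forward scattering also suggests about four chains, whereas the crystal tetramer fits the whole curve poorly. Mixture fits can omit a species, so compare them with step 3.
6. Make no claim that the linked form is native without repurifying with free thiols blocked at lysis, since the bond may arise during preparation.

Build the proposal on the directly measured species, giving the variant, redox state, buffer and concentration for each.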